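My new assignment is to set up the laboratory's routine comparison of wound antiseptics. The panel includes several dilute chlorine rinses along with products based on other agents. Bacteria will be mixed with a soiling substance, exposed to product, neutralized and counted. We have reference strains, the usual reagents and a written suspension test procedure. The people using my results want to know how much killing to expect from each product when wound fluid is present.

My biggest decision is what goes into the soil. For povidone-iodine at 10% or octenidine with phenoxyethanol, it should matter little. For dilute chlorine, it can decide the verdict. The clean load can exaggerate killing by several logs, and the dirty load can conceal real activity even when its protein content resembles exudate's. The likely reason is that peptides in exudate take up chlorine more readily than folded albumin, while red cells take up too much.

First, I will make and sterilize a pH 7.2 broth with 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride per liter. The bacteria go into this. I have to treat their suspending liquid as part of the load, and ordinary diluent supplies just 1 g/L peptone.

Next, I will combine one volume of suspension with one of bovine serum albumin at 3 g/L, leaving out erythrocytes. Two minutes later I will add eight volumes of antiseptic. The tube now holds 2 g/L peptone and 0.3 g/L albumin.

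I will stop the reaction with neutralizer after 1, 5 and 15 minutes and count survivors, since some products are merely delayed. Parallel clean and dirty tubes will show me which products are sensitive to load.

The recipe rests on narrow evidence, so I will try to obtain human exudate, then pool, centrifuge and sterile-filter it. Acute and chronic pools stay apart, with any collection dilution recorded. Exudate takes the albumin's place, and those tubes get bacteria in ordinary diluent.

Finally, with a product that kills only partly, I will plot each paired difference in log reduction (artificial minus exudate) against the pair's mean. I will give the bias, its confidence interval and limits of agreement at bias ± 1.96 standard deviations. A wide interval around zero will not establish equivalence.

My reports will say that this models diluted acute exudate, may understate killing in chronic exudate, and is unvalidated for undiluted fluid, bleeding or biofilms.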